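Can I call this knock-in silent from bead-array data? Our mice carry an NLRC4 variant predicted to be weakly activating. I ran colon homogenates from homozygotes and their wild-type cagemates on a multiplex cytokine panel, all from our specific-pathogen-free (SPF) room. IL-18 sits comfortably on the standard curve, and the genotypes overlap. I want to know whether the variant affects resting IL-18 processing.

Gut commensals induce enough IL-18 in both genotypes to hide a weak allele, whichever instrument reads it. Cagemates share that background, so your overlap is inconclusive. Rederive the line germ-free, where wild-type IL-18 should almost disappear while mutation-driven IL-18 can persist. Assay littermates of both genotypes alongside SPF groups, and test whether the genotype gap widens without microbes. Blot for the cleaved 18 kDa form too, since beads may also capture precursor. Evidence for this masking is limited, so verify that your own wild-type baseline falls.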